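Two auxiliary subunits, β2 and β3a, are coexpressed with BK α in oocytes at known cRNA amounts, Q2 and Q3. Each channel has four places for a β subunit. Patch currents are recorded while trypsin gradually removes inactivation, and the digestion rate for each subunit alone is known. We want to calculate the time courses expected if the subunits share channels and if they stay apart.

The usual choice for the β2 fraction, Q2/(Q2 + Q3), wrongly presumes equal competition. Instead, let incorporation be proportional to k2Q2 and k3Q3, where each k is an efficiency. Dividing β2's contribution by the total gives p = sQ2/(sQ2 + Q3), with s = k2/k3.

For human β2 against mouse β3a, s is roughly four or more, so equal doses give p of about 0.8 or higher and β2-like currents. Informative mixtures therefore need a 4- to 24-fold β3a excess. Common stocks and oocytes should keep s constant, so fit one value across all ratios for each assembly model. Other pairs require retitration.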